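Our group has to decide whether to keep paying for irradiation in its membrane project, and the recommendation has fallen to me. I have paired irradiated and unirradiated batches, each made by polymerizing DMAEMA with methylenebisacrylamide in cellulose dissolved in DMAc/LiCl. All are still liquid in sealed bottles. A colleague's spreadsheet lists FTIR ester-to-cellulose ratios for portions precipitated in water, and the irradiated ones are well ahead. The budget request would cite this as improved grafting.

I can't justify the expense from those figures yet. Irradiation may promote free crosslinked PDMAEMA particles as well as grafts. Direct precipitation wraps them in cellulose, beyond the reach of washing, so they could account for most of each reading and much of the apparent benefit. I need to compare the batches after taking the particles out, which has to happen while the cellulose is in solution.

For each bottle, I'll note any cloudiness, look for particles of about 30 µm by dark-field microscopy, and hold back an untouched portion. Next I'll make 10 mL up to 50 mL using DMAc containing about 6.6 wt% LiCl, in dry glassware. Ten minutes at about 1,450 × g should bring the gel down. I'll keep that pellet and send the decanted liquid through a 10–16 µm glass frit, diluting further and spinning longer if particles linger.

The clear liquid then goes into roughly 500 mL of deionized water. The resulting solid, the pellet and the held-back portion each get about five days of soaking, with new water every two days, followed by vacuum-drying to constant weight and FTIR.

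My index will be R = I(1724 cm⁻¹)/I(897 cm⁻¹) for the soluble fraction, with pellet mass in its own column. I want pellets showing 1724, 2769 and 2824 cm⁻¹ without 897 cm⁻¹. Finding cellulose there would mean it had precipitated or crosslinked, putting the comparison in doubt.

For each pair, the percentage gain is 100 × (irradiated R/unirradiated R − 1). I expect separation to shrink it, but the evidence is limited, so I'll check against the held-back portions instead of rescaling the spreadsheet.

Residual fine gel or trapped chains could still contribute. I'll try a blank of cellulose solution mixed with separately polymerized monomer and crosslinker, although that safeguard is unproven, and I won't quote mass percentages without calibration blends. I'll recommend funding only if a worthwhile gain remains in the soluble fractions.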